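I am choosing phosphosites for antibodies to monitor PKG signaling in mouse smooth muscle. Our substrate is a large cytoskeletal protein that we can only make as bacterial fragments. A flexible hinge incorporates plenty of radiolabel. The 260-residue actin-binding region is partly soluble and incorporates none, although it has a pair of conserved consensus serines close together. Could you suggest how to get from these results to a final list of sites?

Labeling of a bacterial fragment depends on its folding as well as its sequence, so a long construct can be negative while a stretch within it is phosphorylated readily. Selecting only hinge sites now could therefore leave out the antibody you most need.

Start by cloning roughly 120 residues surrounding the serine pair, placing the ends in predicted loops even if that splits the domain. Note its solubility and assay it next to the 260-residue version, with cGMP to activate PKG. Include inactive-kinase, tag-only and substrate-free reactions, and compare counts per mole after subtracting background.

If it is blank and poorly soluble, trim it or move its ends. Put the region aside only when short, soluble constructs also fail, bearing in mind that they could lack a distant docking site.

If it shows repeatable PKG-dependent labeling, make alanine substitutions there and at conserved hinge sites, giving both regions equal priority whatever their intensities. Before commissioning antibodies, seek the confirmed sites by mass spectrometry in protein from stimulated muscle, as small fragments can present residues that are normally inaccessible.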